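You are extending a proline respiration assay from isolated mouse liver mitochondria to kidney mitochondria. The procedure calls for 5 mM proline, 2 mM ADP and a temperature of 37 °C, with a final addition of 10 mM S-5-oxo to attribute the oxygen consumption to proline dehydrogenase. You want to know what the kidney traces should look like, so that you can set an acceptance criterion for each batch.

Expect no detectable drop at the final addition. Liver responds to this treatment and kidney does not, although proline dehydrogenase supports the respiration of both. The reason is unresolved. A criterion copied from liver would make you reject good kidney batches or misassign their activity.

To correct the procedure, substitute tetrahydro-2-furoic acid (THFA) in increments up to 10 mM. Both tissues should slow progressively relative to vehicle. Check for off-target inhibition in a separate run fuelled only by succinate.

If you hope to retain S-5-oxo, for example at another proline concentration, test it there first. Compare vehicle, 10 mM S-5-oxo and 10 mM THFA on ADP-stimulated respiration in three preparations, using fresh, pH-matched stocks. Either compound is acceptable when both inhibit strongly and leave succinate respiration intact. When only THFA passes, ignore the S-5-oxo negatives. When neither passes, measure the enzyme directly before interpreting the traces.

For the present kidney assay, base acceptance on a THFA response that spares succinate respiration.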